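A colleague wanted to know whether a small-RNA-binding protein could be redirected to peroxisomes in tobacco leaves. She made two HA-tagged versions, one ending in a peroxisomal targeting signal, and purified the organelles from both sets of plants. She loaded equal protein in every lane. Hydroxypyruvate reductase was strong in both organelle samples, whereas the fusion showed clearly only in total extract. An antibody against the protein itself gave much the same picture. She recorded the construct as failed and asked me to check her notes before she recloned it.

I would keep these plants, because the deciding measurement has not been made. An HA-tagged fusion can deliver RNA efficiently and still leave hardly any protein in purified peroxisomes. Her blot reflects survival and retention as well as entry. The second antibody argues against simple loss of the tag, but it cannot rule out import.

She should prepare peroxisomes from fresh leaves of both lines side by side and probe for a small RNA that the protein is known to bind. Import is supported if, across biological replicates, that RNA appears in the organelles only when the signal is attached. Both total extracts must contain the RNA, and marker recovery must be comparable.

To see the fusion, she should run a separate blot with more peroxisomal protein than the marker needs, choosing the amount from a loading series and reporting it. If neither RNA nor protein turns up, import is unproven and the C-terminus may be buried.

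This behavior is known from limited Arabidopsis work, so her paired lines must establish whether it holds in tobacco.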